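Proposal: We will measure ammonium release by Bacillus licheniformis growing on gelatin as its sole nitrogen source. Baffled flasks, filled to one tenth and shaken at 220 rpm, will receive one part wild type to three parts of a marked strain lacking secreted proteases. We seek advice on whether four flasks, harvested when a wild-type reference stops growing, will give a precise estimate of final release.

Review: Uneven aeration often inflates replicate scatter, but shallow cultures in baffled flasks should avoid it. The issue here is that most of the inoculum relies on digestion performed by the rest. Such cultures can slow or stall, probably because nutrients are diverted from the only cells able to release more.

Your marked strain starts at 75%. If it holds growth back, four flasks could agree closely on a value that is far from final, or that describes starving cells.

In B. subtilis on protein, 80% non-producers can prevent measurable growth of both strains. For your species this is only a suspicion, and reports on other organisms conflict: some mixtures catch up with pure producers or outyield them. Before fixing replication, please try 0%, 20%, 50% and 75% marked cells at low and high gelatin concentrations. Track each mixture to its own plateau, however early the reference finishes. Then choose a ratio that grows, and calculate the flask number from the scatter at its endpoint.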